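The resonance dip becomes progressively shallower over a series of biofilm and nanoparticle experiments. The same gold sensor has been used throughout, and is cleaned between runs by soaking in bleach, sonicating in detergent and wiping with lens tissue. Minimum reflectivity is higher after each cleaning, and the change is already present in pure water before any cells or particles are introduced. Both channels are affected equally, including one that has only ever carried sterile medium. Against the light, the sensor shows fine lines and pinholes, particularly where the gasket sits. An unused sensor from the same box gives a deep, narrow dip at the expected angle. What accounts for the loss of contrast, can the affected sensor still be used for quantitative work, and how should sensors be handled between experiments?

The cleaning has damaged the gold. Wiping scratches it, sonication lifts weakly attached areas, especially where the gasket has stressed them, and bleach attacks the metal through those defects. Pinholes reflect light without resonating and roughness damps the plasmon, so the minimum rises. The sterile channel and the good unused sensor rule out the samples and the instrument.

Retire this sensor from quantitative work, because recalibration cannot correct uneven damage. Earlier runs may be usable if their initial water scans were close to that of a new sensor, but repeat any key results from later ones.

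Ideally, use a fresh sensor for each biofilm and nanoparticle experiment. If reuse is necessary:

- Rinse before the film dries, then soak in 1% SDS or Hellmanex for about 30 minutes. An enzymatic cleaner helps with stubborn biofilm.
- Rinse thoroughly with ultrapure water, then ethanol, and dry with nitrogen. Omit bleach, sonication and wiping of the gold.
- Handle by the edges and tighten the flow cell only enough to seal.
- Record a water scan before every run. Reasonable starting limits for replacement are a rise of two percentage points in minimum reflectivity or a persistent 0.1° shift from new.

Keep the damaged sensor as a dummy for leak tests and for disinfecting the fluidics.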